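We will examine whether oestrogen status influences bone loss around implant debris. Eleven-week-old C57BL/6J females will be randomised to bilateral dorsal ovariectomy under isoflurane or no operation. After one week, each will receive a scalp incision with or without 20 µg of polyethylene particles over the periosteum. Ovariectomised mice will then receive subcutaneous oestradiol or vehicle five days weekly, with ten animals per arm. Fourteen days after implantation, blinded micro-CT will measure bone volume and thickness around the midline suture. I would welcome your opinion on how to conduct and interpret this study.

The first consideration is what ovariectomy does besides removing hormones. It adds anaesthesia, analgesia and wound inflammation that unoperated mice escape. To distort the result, these would have to alter the particle response specifically, since each group's incision-only control removes baseline shifts. A large effect three weeks after surgery is unlikely, and both ovariectomised groups share the exposure.

The injections add handling stress and vehicle, but these also match between oestradiol and vehicle arms. Oestradiol itself can build bone, which could resemble protection, but replaced mice without particles reveal that contribution.

Polyethylene is radiolucent and will not be counted as mineral. It could carry endotoxin, although one clean, tested batch makes that a minor concern. The scalp incision and any periosteal irritation are reproduced in the controls.

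The design is therefore sound. It should run as six arms of ten, with physiological oestradiol dosing, uterine weights to confirm hormonal status, and a fixed scan region and threshold. Sham ovariectomy would be a useful refinement. Interpretation should rest on the particle-by-hormone interaction: a particle effect altered by ovariectomy and restored by oestradiol supports oestrogen dependence of short-term, debris-induced calvarial bone loss.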